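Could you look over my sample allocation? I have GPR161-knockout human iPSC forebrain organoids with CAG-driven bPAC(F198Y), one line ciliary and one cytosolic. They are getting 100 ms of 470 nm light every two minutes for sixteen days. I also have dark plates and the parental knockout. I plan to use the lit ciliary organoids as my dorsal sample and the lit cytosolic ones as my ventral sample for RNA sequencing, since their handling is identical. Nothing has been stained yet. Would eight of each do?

Sixteen days of stimulation under a CAG promoter is what catches my eye. At that expression and duration, your cytosolic line is probably being dorsalised too. Prolonged cAMP elevation suppresses the GPR161-null ventral phenotype whether you use ciliary bPAC, cytosolic bPAC or forskolin. You could be sequencing two dorsalised samples, and more replicates would not fix that.

Take your ventral sample from the parental knockout, ideally illuminated to match the handling. Dark bPAC organoids are the next choice, though they may be somewhat less ventral. Keep the lit cytosolic line as a second treatment.

Before extracting RNA, stain siblings from all six groups. Count NKX2.1 and NKX2.2 separately from PAX6, and add FOXA2 and GSX2, because your ventral tissue may be hypothalamus-like. Calculate the dark minus lit ventral fraction for each construct, then compare those changes through the construct-by-light interaction and its confidence interval.

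There is little evidence on relative potency, so trust your own counts for the magnitude. If location is your real question, reduce light or expression and measure cAMP in both compartments.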